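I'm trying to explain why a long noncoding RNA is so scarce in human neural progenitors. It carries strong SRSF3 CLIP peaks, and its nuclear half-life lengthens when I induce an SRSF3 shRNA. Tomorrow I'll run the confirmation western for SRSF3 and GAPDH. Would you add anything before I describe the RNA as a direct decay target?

Yes, add antibodies against RBM7, ZCCHC8, MTR4 and the core exosome subunit RRP40. The first three make up NEXT, an adaptor that feeds nuclear RNAs to the exosome, and SRSF3 knockdown can deplete it. Your RNA could then persist regardless of those CLIP peaks. The evidence comes from HeLa westerns, so test your progenitors by reading each band against diluted control lysate. Measure a promoter upstream transcript too, as a gauge of NEXT activity. If neither readout changes, this explanation is unlikely. If NEXT falls, state that the stabilization may be indirect.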